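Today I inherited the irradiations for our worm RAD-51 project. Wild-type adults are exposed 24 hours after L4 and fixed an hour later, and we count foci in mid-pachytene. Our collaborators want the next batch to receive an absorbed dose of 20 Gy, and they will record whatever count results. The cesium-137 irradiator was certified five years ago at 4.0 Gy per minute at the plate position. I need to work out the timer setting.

Is there a risky conversion here? Dose planning for this stain goes wrong when someone wants a particular number of foci and divides it by a yield of 2 to 2.3 breaks per Gy. Mid-pachytene nuclei gain only about 0.7 foci per Gy at one hour, so that dose comes out much too low.

My target, however, is already in Gy. Nothing in my calculation depends on how many breaks form or how many become visible. The ordinary calculation of dose divided by dose rate is right.

First, I will correct the certificate for decay. Cesium-137 has a half-life of about 30 years, so today's rate is 4.0 × 0.5^(5/30), or about 3.56 Gy per minute.

Second, I will divide 20 by 3.56. That gives 5.6 minutes, or about 5 minutes 37 seconds. I will apply any correction the facility lists for source travel time.

Third, I will put the plates at the certified position, with the same holder and shielding, because the rate applies to that arrangement. A control plate will make the same trip without being exposed.

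Fourth, I will fix both groups one hour later and stain them together. I will count mid-pachytene foci in deconvolved stacks with 0.2 micrometer steps, leaving out the heavily stained apoptotic nuclei.

Finally, I will send the dose, rate, exposure time and counts, labeled as foci per nucleus. Focus yields are not consistent across laboratories, so I will check ours against our own unexposed control and earlier slides. If I doubt the delivered dose, I can ask for a dosimeter reading at the plate position.

There is no reason to adjust the requested 20 Gy or to run a dose series. I will book the exposure as calculated.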